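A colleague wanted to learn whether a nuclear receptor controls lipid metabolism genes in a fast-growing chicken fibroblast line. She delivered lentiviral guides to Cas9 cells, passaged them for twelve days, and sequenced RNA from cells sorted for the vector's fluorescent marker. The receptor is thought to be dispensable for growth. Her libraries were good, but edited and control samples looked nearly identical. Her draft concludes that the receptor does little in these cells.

The conclusion needs an earlier harvest behind it. In a dividing, edited pool, a broad response can be present on days 3–5 and gone by about day 7. Sorting selects cells that carry a guide, and many of them retain a working receptor. These may outgrow the null cells, or the null cells may adapt. Being classed as dispensable rules out neither, so her result is inconclusive.

I would repeat the work as follows.

1. Run a pilot on days 2, 3, 4, 5 and 7, with controls collected on each day.
2. At every harvest, measure frameshifts or receptor protein. Also record the marker-positive fraction, divided by that in a parallel culture lacking Cas9.
3. Take the earliest day with a reproducible signature, before cells drop out. This choice matters most. If a pilot is impossible, use day 4, or day 2 should the gene prove essential.
4. Plan for small effects. When a fraction f of cells is null and a target changes r-fold in them, the pool changes about (1 − f + fr)-fold. A fourfold decrease becomes a 30% drop at f = 0.4, and under 8% at f = 0.1. Use three separate guides, eight replicates of a few hundred sorted cells, and both non-targeting and safe-locus cutting controls. Call genes at FDR below 0.1 and absolute log2 fold change above 0.2.
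5. Confirm that fold changes correlate between guides, between adjacent days and with an independent experiment.

A signature that fades as frameshifts decline suggests selection. One that fades while the protein stays absent suggests compensation.

Support for this timing is limited and labs' results differ, so her pilot must establish whether it applies to chicken fibroblasts. A stable receptor would push the window later, and even early responders may be indirect targets.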